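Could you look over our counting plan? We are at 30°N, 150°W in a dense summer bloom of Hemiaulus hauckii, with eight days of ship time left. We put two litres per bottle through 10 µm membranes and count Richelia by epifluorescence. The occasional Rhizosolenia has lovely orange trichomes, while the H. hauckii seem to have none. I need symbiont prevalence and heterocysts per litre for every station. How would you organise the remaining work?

Crush some living H. hauckii on glass before you enter any zeros. In these blooms its Richelia can fluoresce only red, like the chloroplasts, and the membrane's optical interference hides it. Nearly all your empty-looking cells could be occupied. Richelia in Rhizosolenia stays orange, so it offers no reassurance.

1. Keep filtering known volumes. Count hosts by species, and continue counting orange symbionts in other hosts directly.
2. Add a gentle net tow at every station. Examine it alive aboard, in seawater on glass slides. Do not rely on preserved samples.
3. Choose H. hauckii cells from many chains and count them first. Then press the coverslip enough to crush them slightly and tease their contents apart. This is the essential step, because only some intact cells show their symbionts.
4. Use epifluorescence optics that pass red. A host is positive if it holds a red or orange trichome with a terminal heterocyst. Note colour and heterocyst number. Call it negative only once its contents are spread, and keep unreadable cells in a separate tally.
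5. Divide positives by hosts scored to get prevalence. Multiply that by mean heterocysts per positive host and by bottle hosts per litre to get heterocysts per litre. Take only ratios from the net.
6. Estimate uncertainty from variation among chains and tows, and state that you assume the ratios do not change with depth.
7. Compare filters, intact cells on glass and crushed cells today and whenever the water mass changes. Where symbionts are orange and the preparations agree, filter counts will do.

Nearly universal occupancy with about two heterocysts per host would be plausible, but use your own ratios, as the evidence is limited to field observations from one region. If you also want nitrogen fixation rates, you will need to measure them separately.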